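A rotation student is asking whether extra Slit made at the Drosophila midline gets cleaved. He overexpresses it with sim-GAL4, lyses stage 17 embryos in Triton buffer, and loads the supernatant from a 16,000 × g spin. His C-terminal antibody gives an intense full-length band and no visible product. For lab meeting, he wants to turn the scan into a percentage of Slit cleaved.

Only the supernatant was loaded. Since signal = abundance × recovery × detectability, a blank cannot distinguish little fragment from poor recovery.

Each cut also creates an N-terminal fragment, so probe for that near 150 kDa. Labs inexplicably differ on its partner, finding it near 80 kDa without collagenase or near 40 kDa mainly with it, so check both yourself.

Unrecovered material must lie elsewhere. Therefore, blot dissociation medium and the SDS-boiled pellet, and test possible matrix retention by comparing collagenase-digested cells with undigested controls. Only with comparable recovery and detection does 100 × fragment/(fragment + full-length) estimate the steady-state percentage cleaved.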